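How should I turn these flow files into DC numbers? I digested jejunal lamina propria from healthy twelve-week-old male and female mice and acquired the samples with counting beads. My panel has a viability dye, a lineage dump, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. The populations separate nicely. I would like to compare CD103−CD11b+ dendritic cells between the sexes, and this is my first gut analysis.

Most people would start by excluding CD64+ macrophages and counting the CD24+CD103−CD11b+ cells that remain, and that is right for your samples.

That approach runs into trouble in mouse colon. There, around 30% of the gate is CD14+, comprising CD26+ DCs and CD26− atypical macrophages that lack CD64. Colon work therefore needs CD14 and CD26 together, to remove the macrophages without losing DCs. Your cells came from healthy adult jejunum, and both CD14+ subsets are essentially absent from the resting small intestine. You do not need to restain or apply a correction.

Take live, single, lineage-negative CD45+MHCII+ cells and exclude those positive for Ly6C or CD64. Select CD11c+CD24+ cells, followed by CD103−CD11b+ cells. Divide the events in that gate by the bead events, multiply by the number of beads added, and scale up for any portion of the digest you did not stain. Use equivalent lengths of jejunum and the same gates for both sexes, treat each mouse as one replicate, and report the cells as CD103−CD11b+ DCs.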